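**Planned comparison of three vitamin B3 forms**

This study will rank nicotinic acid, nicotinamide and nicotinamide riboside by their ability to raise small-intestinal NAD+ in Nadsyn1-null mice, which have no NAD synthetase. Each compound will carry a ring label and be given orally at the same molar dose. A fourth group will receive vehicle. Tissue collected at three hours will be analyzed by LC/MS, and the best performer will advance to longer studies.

The primary endpoint will be Δtotal, defined as mean total NAD+ after a precursor minus the vehicle mean. Ranking by label would shortchange nicotinic acid, which raises unlabeled NAD+ in this tissue of these mice, whereas nicotinamide riboside raises labeled NAD+.

All isotopic forms, including M+0, will be calibrated, corrected for natural abundance and summed per milligram of tissue. Labeled and unlabeled changes over vehicle will be tabulated separately as evidence about routes, without assigning enzymes. Compounds will be ordered by Δtotal, with confidence intervals, and the leader will advance.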